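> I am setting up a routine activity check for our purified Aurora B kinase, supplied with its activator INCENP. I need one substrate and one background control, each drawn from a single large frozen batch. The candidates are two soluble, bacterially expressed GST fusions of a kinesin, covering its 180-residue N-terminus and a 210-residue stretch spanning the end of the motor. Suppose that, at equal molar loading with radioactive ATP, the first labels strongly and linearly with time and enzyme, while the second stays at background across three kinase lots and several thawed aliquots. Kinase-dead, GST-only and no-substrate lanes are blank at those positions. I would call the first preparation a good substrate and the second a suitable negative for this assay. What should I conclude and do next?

Your two preparations differ in more than their phosphorylation sites, so the question is whether any other difference could mislead a routine activity check.

The fusions should run at roughly 46 and 49 kilodaltons, where autophosphorylated Aurora B or an INCENP fragment could overlap one and miss the other, depending on your constructs. But the no-substrate lanes are blank at both positions, which removes that explanation. Each fusion also brings its own bacterial contaminants, and the first might carry a kinase. That would have labeled it in the kinase-dead reaction, which is blank too. Labeling of the shared tag is answered by GST alone and by the second fusion itself. Equal molar loading takes care of the modest difference in length.

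Folding is a more plausible hidden difference. A fragment that cuts through the end of a motor domain may not adopt its native structure, so it could be silent because its sites are buried or a docking surface is missing. That would matter if you were mapping where Aurora B acts on the intact kinesin. Your claim, however, concerns this preparation in this assay, and a soluble protein that reliably stays unlabeled serves that purpose whatever its fold.

The second preparation could conceivably carry an inhibitor or an ATPase that suppresses labeling in its own tube. Your controls do not strictly exclude this, but it never enters the reaction in which you measure activity, and its background agrees with three other kinds of blank. A mixing experiment would therefore not change how you judge a kinase lot.

That leaves whether the pair will behave consistently and reveal a weak enzyme. Linearity with time and enzyme means that lost activity should appear as proportionally lost signal. The negative has held across lots and thaws, and single frozen batches remove variation between preparations.

I am confident that you have a good substrate and a suitable negative. Adopt both batches and start running the routine check under the conditions you have already shown to be linear.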